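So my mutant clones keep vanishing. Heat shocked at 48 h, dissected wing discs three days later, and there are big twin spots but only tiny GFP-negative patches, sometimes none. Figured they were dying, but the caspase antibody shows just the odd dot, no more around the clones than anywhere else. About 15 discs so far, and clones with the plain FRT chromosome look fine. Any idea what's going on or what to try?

My best bet is still that they're dying, probably through cell competition, and that most are gone before you dissect. Dead cells are cleared within hours, so a stain at three days can easily miss them. The big twin spots and healthy FRT controls show that clone induction is fine.

The quickest test is to dissect 24, 36 and 48 h after heat shock, comparing clone and twin sizes and staining for cleaved Dcp-1. Take stacks through the whole epithelium, because dying cells drop basally. Clones that appear and then disappear are being eliminated, and expressing p35 in them by MARCM should rescue them if that depends on caspases.

If they persist but stay tiny, the cells are probably just dividing slowly, which EdU should show. Less likely, they're being extruded alive, so look for basal cysts in XZ views.

To distinguish competition from an outright requirement for the gene, make the clones in a Minute heterozygous background. Good recovery suggests they were being outgrown or outcompeted, and also gives you more tissue to study. Those larvae develop slowly, so dissect later. If nothing rescues them, use two-day clones or temperature-controlled RNAi.

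Before investing much, check a second allele or a rescue construct, since an unrelated lethal on that FRT arm would look just the same.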